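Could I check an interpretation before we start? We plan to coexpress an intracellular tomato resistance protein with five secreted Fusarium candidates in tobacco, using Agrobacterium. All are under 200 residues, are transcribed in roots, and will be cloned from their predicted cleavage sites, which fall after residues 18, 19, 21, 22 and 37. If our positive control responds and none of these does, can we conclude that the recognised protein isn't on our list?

Your conclusion would depend on each shortened protein keeping every property except the one you meant to remove. Proteins are seldom so neatly divided, because the same stretch can serve several purposes. In an equine virus's Rev protein, for instance, a mutation chosen to break self-association also upsets nuclear localisation, so its inactivity gets the wrong explanation.

You mean to remove secretion, but the 37-residue cut especially might take something needed for stability or recognition. Your positive control can't reveal that, and you could start a new search with the answer already in your freezer.

I can only suspect this in Fusarium, as the evidence comes from a couple of rust effectors. There, following an unusually long prediction can abolish recognition, although retaining four further residues or the full signal peptide gives strong necrosis. The opposite failure, at full length, occurs too.

Get all five coding sequences from start to stop, and test each both intact and trimmed. For the long one, also delete 20, 26 and 32 residues, and stagger the cuts for any other on which a second predictor disagrees. Keep the vector constant, include patches without the resistance gene, and pursue any candidate for which even one form reproducibly gives resistance-dependent necrosis.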